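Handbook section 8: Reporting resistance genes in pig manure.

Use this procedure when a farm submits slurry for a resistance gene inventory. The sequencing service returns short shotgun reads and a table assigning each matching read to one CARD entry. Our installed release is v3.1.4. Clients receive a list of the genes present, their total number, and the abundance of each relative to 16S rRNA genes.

A database can hold pieces of one allele under separate names, and short reads match those pieces as well as they match the whole. In our release, OXA-33 and OXA-140 are both pieces of OXA-4.

1. Align every reported reference with its family, and merge entries wholly contained in a longer allele. Otherwise, one gene enters the inventory several times.
2. Take the containing allele as the candidate, or all of them if several qualify. Sequence identity is the evidence, so this pair leads to OXA-4 even though OXA-1 is better known.
3. Search again with ties retained and record the ambiguous fraction, because single assignments conceal uncertainty.
4. Assemble each slurry sample and require a complete, distinguishing gene before naming an allele. Inspect reference coverage, because fragments also match perfectly.
5. Map reads back and examine distinguishing nucleotides, because a consensus can hide real variants. Keep supported variants separate.
6. Calculate (gene reads / full gene length) / (16S reads / 16S length), using each read once to avoid double counting.
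7. Record the family, allele, and merged names so clients can trace the call. Repeat the first step after database updates, since entries change.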